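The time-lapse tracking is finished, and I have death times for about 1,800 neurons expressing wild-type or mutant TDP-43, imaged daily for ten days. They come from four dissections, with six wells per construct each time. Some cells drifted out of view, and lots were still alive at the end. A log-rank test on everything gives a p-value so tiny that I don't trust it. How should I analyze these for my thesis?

Use a mixed-effects Cox model that accounts for wells and dissections. You're right to doubt that p-value, because the log-rank test treats 1,800 neurons as independent when they share 48 wells and four preparations. The effect may well be real, but its precision is probably overstated.

1. Make one row per neuron, with construct, dissection, a unique well ID, time and status. Censor survivors at day ten and drifters at their last sighting alive.

2. Plot Kaplan-Meier curves for each dissection. Seeing the same separation four times will be your most persuasive evidence.

3. Fit the model with R's coxme package, coding mutant as 0 or 1: coxme(Surv(time, dead) ~ mutant + strata(dissection) + (1 | well), data = d). This gives each dissection its own baseline hazard, and the default Efron method handles the ties from daily imaging. If a large fraction die each day, a discrete-time mixed model with a complementary log-log link is better.

4. Estimate the log hazard ratio separately for each dissection and test those four values against zero with a one-sample t-test. The main model assumes a common effect, whereas this asks whether it reproduces across preparations. It has little power, but lead with it if the estimates differ substantially.

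5. Check proportional hazards using cox.zph on the equivalent coxph fit. If the effect clearly changes over time, report early and late hazard ratios, or compare restricted mean survival to day ten, paired by dissection.

6. Compare drift losses between constructs, since dying neurons can detach and look like drifters. Rerun the model counting them as deaths to see whether the conclusion holds.

In the thesis, report the hazard ratio with its 95% confidence interval, the four individual estimates, and the numbers of wells, neurons, deaths and losses. If TDP-43 is fluorescently tagged, also show a model adjusted for day-one intensity, because toxicity depends on dose and an examiner will ask whether the mutant simply expresses more.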